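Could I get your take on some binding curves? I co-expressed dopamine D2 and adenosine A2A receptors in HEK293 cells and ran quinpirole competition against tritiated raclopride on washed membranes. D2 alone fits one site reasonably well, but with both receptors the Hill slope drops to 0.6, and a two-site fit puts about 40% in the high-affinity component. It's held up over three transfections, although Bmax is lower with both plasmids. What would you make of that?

My first guess is that a larger fraction of your D2 is coupled to G protein. Quinpirole binds coupled receptors more tightly, and with lower D2 expression, the limited endogenous Gi/o can serve a greater share. That could give your curve without any direct receptor interaction.

I'd test it in this order:

- Repeat both curves with 100 µM GTPγS or Gpp(NH)p. Collapse to one low-affinity site implicates coupling, and overnight pertussis toxin at 100 ng/mL would confirm Gi/o.
- Titrate D2 DNA down with empty vector until Bmax matches the co-transfection. If D2 alone becomes shallow, expression level explains it. An unrelated receptor in place of A2A is another useful control.
- Compete with an antagonist such as sulpiride. Its slope should be near 1, so a shallow curve would point to an assay problem or possibly cooperativity.

If the difference survives matched expression, an A2A effect becomes more credible. Treat membranes with adenosine deaminase, then add 100 nM CGS21680. The classic heteromer result is reduced D2 agonist affinity, reversed by an A2A antagonist, although you'd still want proximity evidence such as BRET.

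Keep sodium and magnesium constant, since both shift agonist affinity, and keep bound radioligand below 10% of that added. Also compare your existing fits: a low-affinity Ki matching D2 alone would fit the coupling explanation.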